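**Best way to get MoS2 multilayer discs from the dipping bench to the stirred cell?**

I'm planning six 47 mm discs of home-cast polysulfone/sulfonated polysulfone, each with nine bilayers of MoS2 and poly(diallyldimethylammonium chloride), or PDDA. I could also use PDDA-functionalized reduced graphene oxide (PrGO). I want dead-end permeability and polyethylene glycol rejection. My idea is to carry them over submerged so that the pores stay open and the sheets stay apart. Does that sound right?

**Best answer**

Dry the finished discs for 10 minutes at 60 °C before you submerge them. With either of your polycations, a coating that has stayed wet since assembly can shed part of itself into the water as a thin film. Electrostatic attraction isn't a dependable anchor, and short drying largely prevents the visible peeling.

Your concern about pores is reasonable, so take the discs out before the support is completely dehydrated. Do use the oven. Whether the benefit comes from closer contact or from heat rearranging the polymer is unsettled, and 60 °C works in both cases.

You will pay in permeability, roughly 40% with PDDA and 20% with PrGO. PrGO also swells less and has the lower molecular weight cutoff, so I'd switch.

Once the discs are back in water, look for floating film. Precompress at 60 psi and measure at 40 psi, including rejection, since a damaged disc can have excellent flux. Make all six with PrGO, and send an uncoated disc through the same oven step as your control.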